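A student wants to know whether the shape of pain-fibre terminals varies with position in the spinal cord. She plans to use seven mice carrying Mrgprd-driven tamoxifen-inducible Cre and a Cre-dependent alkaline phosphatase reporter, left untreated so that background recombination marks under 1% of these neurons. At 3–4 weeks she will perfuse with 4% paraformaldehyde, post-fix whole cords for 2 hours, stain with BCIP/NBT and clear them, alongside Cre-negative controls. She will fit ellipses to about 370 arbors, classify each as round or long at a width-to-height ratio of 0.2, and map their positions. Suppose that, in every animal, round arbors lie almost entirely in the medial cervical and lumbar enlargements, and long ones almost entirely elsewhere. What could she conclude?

About 370 arbors from seven mice gives roughly 50 per cord, spread over a few centimetres and two sides. Arbors extending a few hundred micrometres should therefore usually be separable, which is the benefit of sparse labelling.

The main question is whether such a small fraction could miss intermingled shapes. Detection depends on the number sampled, however, and hardly at all on the fraction labelled. If roughly 100 arbors fall in the medial enlargements, a 20% minority should appear about 20 times, and even a 5% minority would be missed entirely less than 1% of the time. Only rare types would escape. Background recombination might favour neurons with high Mrgprd expression, but manufacturing this map would require it to select opposite shapes in different regions in every animal, which is unlikely.

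Incomplete staining could truncate long arbors, but the terminals lie only about 100 µm below the dorsal surface, and the enzyme tolerates brief fixation. Poor penetration would hardly single out the medial part of both enlargements.

She could conclude that Mrgprd arbor shape varies systematically with position, with round arbors predominating in the medial enlargements, which represent the distal limbs, and long arbors elsewhere. This doesn't establish absolute segregation, two discrete cell types or a functional consequence.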